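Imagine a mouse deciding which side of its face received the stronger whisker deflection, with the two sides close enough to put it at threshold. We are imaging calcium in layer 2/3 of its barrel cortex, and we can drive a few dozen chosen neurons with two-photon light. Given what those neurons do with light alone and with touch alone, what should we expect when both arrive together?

Most of us would add the responses and mark every neuron down for inhibition, and that shortchanges the targets that touch drives best. Directly stimulated cells preferring the contralateral whiskers achieve the entire sum, on average. It is the untuned and ipsilateral-preferring targets that lose out, by roughly 0.1 ΔF/F with GCaMP6s and thirty C1V1 targets at 6 mW apiece. Inhibition recruited by touch is a plausible reason, though it remains unproven.

So sort before you average. Take the cells that the light activates, and use one-sided deflections to find their preferences. Then run a pilot with light, bilateral touch, both and neither in random order, at your working power and a weaker one. For each class, write down light plus touch minus both. That is its shortfall, and you are looking for about zero in the well-driven class.

Does good tuning protect the cell next door, which you never targeted? It does not, and responsive neighbours give up about a fifth of their whisker response. Once your pilot agrees, mark down the neighbours and the other targets, and give well-driven contralateral targets the plain sum.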